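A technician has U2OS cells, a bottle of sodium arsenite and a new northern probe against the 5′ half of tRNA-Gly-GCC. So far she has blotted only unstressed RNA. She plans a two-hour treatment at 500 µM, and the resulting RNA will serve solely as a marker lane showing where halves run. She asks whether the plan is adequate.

The yield of halves depends on RNase release from RNH1 and on oxidative inhibition of the RTCB ligase. Inhibition alone (peroxide) therefore gives almost none, release alone (arsenite) gives some, and both (menadione) give plenty. Since N-acetylcysteine blocks menadione's cleavage and not arsenite's, attributing halves to oxidation calls for 100 µM menadione for 2 hours.

A marker lane attributes nothing, so release alone suffices. She should use arsenite as planned. Reports differ among labs, so she should run one aliquot beside unstressed RNA to confirm the band before storing the rest.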